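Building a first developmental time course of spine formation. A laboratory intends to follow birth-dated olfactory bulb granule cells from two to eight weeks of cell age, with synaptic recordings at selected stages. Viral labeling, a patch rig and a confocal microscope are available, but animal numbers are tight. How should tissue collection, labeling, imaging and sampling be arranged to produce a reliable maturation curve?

I would use four cell ages (14, 28, 42 and 56 days after injection), taking one bulb for anatomy and the other for recording. Assuming mice, start with five per age, and drop day 42 before reducing replication.

1. Inject a GFP lentivirus bilaterally into the rostral migratory stream, about 200 to 300 nl per side, to label a passing wave of neuroblasts. Subventricular lentivirus keeps producing labeled cells, so use retrovirus there if strict birth dating matters more than yield.

2. Inject at one adult age, spreading litters, sexes and surgery days across time points.

3. Immersion-fix one bulb overnight in 4% paraformaldehyde at every age, so fixation stays consistent. Slice the other for recordings at 14, 28 and 56 days.

4. Cut 80 to 100 µm sections and stain for GFP in mixed-age batches. Image at NA 1.3 to 1.4, with about 70 nm pixels and 0.2 to 0.3 µm steps.

5. Sample six to eight cells per animal, scoring basal, proximal apical and distal apical domains separately because they mature differently. Count blind, tally filopodia separately, and treat animals as replicates.

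Pilot two animals first to confirm sparse labeling. Density may peak around four weeks and then fall with pruning, so avoid forcing a plateau onto the curve.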